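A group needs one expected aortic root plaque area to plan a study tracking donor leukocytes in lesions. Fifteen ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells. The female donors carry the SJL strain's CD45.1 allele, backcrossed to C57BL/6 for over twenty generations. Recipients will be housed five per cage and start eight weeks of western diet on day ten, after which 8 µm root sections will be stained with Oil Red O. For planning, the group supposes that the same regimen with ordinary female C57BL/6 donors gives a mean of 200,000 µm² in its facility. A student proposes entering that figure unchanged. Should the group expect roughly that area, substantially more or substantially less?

Five million mature T cells going into irradiated mice make me think first of graft-versus-host disease. Mild alloreactivity could enlarge plaques through inflammation, whereas severe disease could shrink them through poor feeding, wasting and lower cholesterol. But either needs a mismatch to drive it. These donors carry an SJL allele, yet after more than twenty backcrosses they are essentially C57BL/6, with the same MHC. Both sides are female, so male antigens play no part. That leaves CD45 itself and linked passenger genes, at most a weak stimulus, and I would not forecast meaningful disease from it.

Could the radiation dose expose a difference? Too little leaves host cells able to compete with or reject the graft, while too much injures the gut. A dose of 9 Gy with five million marrow cells is ordinary conditioning with ample rescue, and congenic marrow should engraft well. Any effect of irradiation on the root is already in the reference figure.

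Starting the diet on day ten means lesions begin during reconstitution, while the transferred T cells are expanding. That could change plaque size relative to a longer recovery, but the 200,000 µm² assumes the same timing and T cell dose. The same goes for sex, diet duration and staining, and both kinds of donor supply normal LDL receptors.

What remains is the possibility that genes in the retained SJL interval subtly alter leukocyte behavior or repopulation. Such differences matter most when two marrows compete, and here a single graft replaces an ablated one. I cannot exclude an effect on plaque, but nothing stated supports a large one in either direction.

I would expect roughly the same area and enter 200,000 µm² unchanged, as the student proposes. I am fairly confident in that as a planning mean.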